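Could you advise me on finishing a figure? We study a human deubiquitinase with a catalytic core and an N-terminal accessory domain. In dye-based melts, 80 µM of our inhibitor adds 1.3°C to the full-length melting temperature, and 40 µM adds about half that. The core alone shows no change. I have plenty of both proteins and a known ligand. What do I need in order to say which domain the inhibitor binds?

A protein melts later when an additive favors its folded state, and many weak contacts on a greasy surface can suffice. If your accessory domain supplies that surface, plain detergent could reproduce your figure, including the dose dependence.

First, melt both proteins with vehicle, inhibitor, your known ligand and 80 µM CHAPS, keeping DMSO constant. Compare replicate shifts from vehicle. Detergents push melting temperatures up or down, and other groups' results are mixed, so see which way yours move and how far. A match with CHAPS leaves the site unproven, although the inhibition may be real.

Next, whatever the outcome, titrate by surface plasmon resonance in twofold steps from 200 µM, if soluble, with the known ligand as a control. Fit response against concentration using R = Rmax × C/(Kd + C). One site should plateau no higher than the immobilized protein response multiplied by the inhibitor-to-protein molecular weight ratio. Check stoichiometry by calorimetry.

Name the domain only if binding saturates with sensible stoichiometry and the constructs agree. Until then, label the figure as a domain-dependent interaction.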